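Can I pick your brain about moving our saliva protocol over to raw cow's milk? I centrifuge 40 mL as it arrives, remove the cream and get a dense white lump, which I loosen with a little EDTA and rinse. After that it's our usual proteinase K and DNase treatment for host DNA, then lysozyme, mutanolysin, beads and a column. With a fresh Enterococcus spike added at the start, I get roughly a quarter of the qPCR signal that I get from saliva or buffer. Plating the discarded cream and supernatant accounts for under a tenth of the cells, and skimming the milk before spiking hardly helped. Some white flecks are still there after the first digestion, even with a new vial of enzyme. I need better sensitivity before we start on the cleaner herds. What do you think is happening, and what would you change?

My best bet is leftover casein, so I would add the EDTA before the first spin. Casein pellets with the bacteria and can hinder digestion and foul the column, which fits your lump and flecks. Your checks largely exclude cream losses and bad enzyme.

EDTA binds the calcium holding casein micelles together, so adding it first keeps casein in the supernatant. Briefly loosening an already packed lump works less well and could explain much of your loss. Mix your 40 mL with 2.7 mL of 0.5 M EDTA, pH 8, and 1.8 mL TE, giving about 30 mM. Spin at 13,000 g for 20 minutes at 4 °C. The pellet should no longer be clotted. Wash twice in saline, because EDTA inhibits DNase.

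The other candidates are DNase reaching damaged cells or surviving into lysis, and PCR inhibition. Compare early and late EDTA on one spiked milk, each with and without depletion, alongside a buffer control. Improvement with early EDTA implicates casein. Improvement only without depletion calls for a shorter treatment and thorough DNase inactivation. Also dilute each extract tenfold: a shift well below 3.3 cycles means it needs more cleanup. Then keep one order for all herds, since switching could mimic a difference in bacterial load.

If flecks persist, mix the pellet with 10 mL of 100 mM EDTA, pH 8, for 10 minutes, spin at 10,000 g for 10 minutes and wash as above. Trisodium citrate at 2% is a gentler alternative. Or try 10 mL of milk, which may recover as much as an overloaded 40 mL. For qPCR alone, I would drop depletion unless it demonstrably improves detection.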